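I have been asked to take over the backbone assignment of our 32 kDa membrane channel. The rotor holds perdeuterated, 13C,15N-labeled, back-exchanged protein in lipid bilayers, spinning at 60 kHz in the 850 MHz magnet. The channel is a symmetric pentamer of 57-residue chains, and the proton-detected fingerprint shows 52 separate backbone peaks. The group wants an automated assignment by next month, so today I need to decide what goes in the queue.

I will record the six standard 3D spectra that match CA, CO and CB shifts, run FLYA and inspect the resulting stretches. A single chain of this mass would make me budget for an additional 4D CO/CA pair or 3D nitrogen-linking pair, because overlapping amides obscure which carbons belong together. Here, symmetry leaves only 57 distinct residues, and their amides are resolved. Each set of carbon shifts therefore has a clear owner, so ordinary matching should work and I have no reason to book extra experiments.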